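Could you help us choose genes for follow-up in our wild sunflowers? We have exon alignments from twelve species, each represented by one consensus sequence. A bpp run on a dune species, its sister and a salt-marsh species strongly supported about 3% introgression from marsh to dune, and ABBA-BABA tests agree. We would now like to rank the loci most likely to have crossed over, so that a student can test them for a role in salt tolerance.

Your ranking assumes the event happened, so test that before committing the student. With one sequence per species, strong support for a few percent can come and go with the species included and the other gene flow modelled. Agreement with ABBA-BABA does not rule this out.

1. Start twelve-species runs now on a fixed tree, using two random halves of the loci. Time a pilot and allow days per run.
2. Identify major gene flow elsewhere, including between ancestors and between sisters. Fit candidates in both directions with `thetamodel = linked-msci`.
3. Test marsh-to-dune introgression in other triplets and in sets of about five containing the lineages involved in those events.
4. Fit the five- and twelve-species sets both with and without those events.
5. Tabulate the introgression probability φ, its interval and B ≈ Prior(φ<ε)/Posterior(φ<ε), using a uniform prior and ε=0.01, then 0.001. B>100 supports the event, and B≤0.01 rejects it.

Rank loci only if support persists, including with all twelve species. Otherwise, report conflicting verdicts as unresolved and seek phased sequences from more individuals, especially dune plants. That remedy is plausible but untested.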